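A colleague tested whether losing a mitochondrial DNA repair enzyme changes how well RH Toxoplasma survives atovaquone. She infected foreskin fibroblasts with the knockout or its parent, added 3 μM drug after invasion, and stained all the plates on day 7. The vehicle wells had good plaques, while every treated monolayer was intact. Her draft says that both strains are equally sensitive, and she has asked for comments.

The conclusion is premature, because repair mutants can survive atovaquone while growing too slowly to make plaques in a week. She should repeat the experiment, leave the drug on, and fix both strains' treated plates at about day 12. Healthy vacuole clusters in spare plates on days 5 and 7 would reveal survivors. Those spares should also guide the endpoint, which comes from a single lineage. Separate vehicle plates still need fixing at days 5–7. She can then compare 100 × treated plaques / vehicle plaques between strains, including small plaques.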